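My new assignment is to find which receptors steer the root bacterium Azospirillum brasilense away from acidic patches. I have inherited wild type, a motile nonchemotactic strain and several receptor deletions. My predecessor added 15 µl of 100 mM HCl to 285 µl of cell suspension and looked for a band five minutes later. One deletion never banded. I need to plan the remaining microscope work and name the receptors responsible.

The dose worries me first. Stock concentration × added volume / total volume gives 5 mM, which could lower the pH everywhere. A strain that behaves poorly in acidified medium could lose its band yet flee a gradient normally. Complementation, salt controls and buffering away the response would leave that ambiguity intact.

1. I will titrate fresh and spent medium and read the pH at 5 mM acid.
2. Most importantly, I will supply a sustained gradient without changing bulk pH. I will start with a microinjection needle delivering 25–100 mM HCl at about 0.4 picoliters per minute into 270 µl, adjusting pressure so that cells are not pushed.
3. I will record at 30 frames per second, from five seconds before insertion to 10–30 seconds after. Wild type should clear in roughly ten seconds, though I must check that for this species. The nonchemotactic strain should stay uniform.
4. After subtracting background, I will project 0.2-second blocks, count elongated tracks and plot 100 × count / mean preinsertion count. With at least three movies per strain, I will test the strain-by-time interaction by repeated-measures ANOVA.
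5. I will compare single and combined deletions. Normal escape may conceal redundancy, and faster escape suggests modulation.
6. I will add an attractant to the acid, choosing one absent from the medium. Acid-sensing cells should gather outside a clear zone, while specifically acid-blind cells should reach the tip.
7. I will compare thresholds by diluting the acid and scoring clearance at 60 µm, remembering that cells encounter less than the needle concentration. Other acids and concentrated buffers above and below medium pH come next, since attraction to base may need different receptors.

For now, the gene is required for banding after bulk acid addition, and its gradient role is unresolved. Evidence for misleading bands comes from one species, with acidification the likely but unproven cause, so my movies may agree with the old result. Even abolished escape would not prove direct proton detection.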